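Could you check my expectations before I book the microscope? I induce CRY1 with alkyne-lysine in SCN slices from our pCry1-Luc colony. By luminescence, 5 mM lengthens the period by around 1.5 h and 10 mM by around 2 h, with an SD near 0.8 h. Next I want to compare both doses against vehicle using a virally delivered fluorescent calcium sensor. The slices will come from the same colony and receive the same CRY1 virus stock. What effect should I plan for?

Most people would start from the luminescence estimates, and here that is right. Those estimates would need shifting if you were moving between PER2::Luc and a line with native PER2, because tissue carrying the fusion appears less responsive to added CRY1. Your slices all come from one colony, and the calcium sensor leaves PER2 unmodified.

Plan for 1.5 h and 2 h. For two vehicle comparisons at 80% power, use 19 × (SD/effect)² + 1. The smaller effect calls for seven usable slices per group, plus your normal allowance for losses.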